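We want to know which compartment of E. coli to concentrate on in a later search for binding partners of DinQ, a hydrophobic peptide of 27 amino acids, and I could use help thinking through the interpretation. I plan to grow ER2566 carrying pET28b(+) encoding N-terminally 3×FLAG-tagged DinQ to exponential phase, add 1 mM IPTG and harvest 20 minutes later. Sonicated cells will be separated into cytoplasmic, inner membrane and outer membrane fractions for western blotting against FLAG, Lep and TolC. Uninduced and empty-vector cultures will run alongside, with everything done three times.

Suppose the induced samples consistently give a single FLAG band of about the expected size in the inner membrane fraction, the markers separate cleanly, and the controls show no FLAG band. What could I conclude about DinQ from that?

Your blot reports where the FLAG epitope ends up after fractionation. A band of the right size that appears only on induction is almost certainly tagged DinQ, so the question is whether something other than DinQ's own targeting could put it in the inner membrane fraction.

The tag is nearly as long as the peptide and could well alter its activity. To change your answer, though, it would have to redirect the peptide to a different compartment. 3×FLAG is highly charged and hydrophilic, with no membrane anchor, so if DinQ had no membrane affinity you would expect the fusion in the cytoplasmic fraction. The tag might hinder insertion or change orientation, but it is very unlikely to create inner membrane association. Loss of function would therefore not undermine the localisation.

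Strong T7 expression could also produce aggregates that sediment with membranes. However, dense aggregates usually leave in the clearing spin or accompany the outer membrane, whether separation uses density or selective detergent extraction. Nonspecific sticking after sonication would likewise tend to put some signal in both membranes. A short induction and a band that follows Lep, cleanly separated from TolC, make these explanations unlikely. An inner membrane location is also what you would expect for a short hydrophobic peptide with no evident means of reaching the outer membrane.

You could conclude that tagged DinQ localises to the inner membrane, and that native DinQ very probably does too. Concentrate your search there, using mild detergent solubilisation or crosslinking, and allow for partners that bind at the membrane surface. The result does not establish topology or distinguish insertion from tight association. Before using this construct as bait, check that it retains DinQ activity, because binding a partner is more sensitive to a tag than reaching the membrane is.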